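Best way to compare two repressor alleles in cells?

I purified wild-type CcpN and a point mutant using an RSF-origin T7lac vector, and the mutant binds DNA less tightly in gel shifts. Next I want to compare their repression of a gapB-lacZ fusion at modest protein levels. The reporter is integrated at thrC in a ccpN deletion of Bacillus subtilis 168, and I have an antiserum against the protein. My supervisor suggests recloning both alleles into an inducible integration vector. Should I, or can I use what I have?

Reclone them. Cloning can be an unnecessary delay when the reporter host is E. coli, where a high-copy T7lac plasmid can give modest, IPTG-adjustable expression even without T7 polymerase. In that setting you would first try low-micromolar IPTG and check by blotting. Your reporter, however, is in B. subtilis, where this purification vector does not replicate. There would be no pool of plasmid copies to express from, so your supervisor's route is the right one.

1. Choose an amyE integration vector with an IPTG-inducible promoter that Bacillus recognizes, such as Pspank, and its own lacI. Check that its resistance marker differs from those already in your strain.
2. Clone each allele behind the same Bacillus-compatible ribosome binding site. Build the plasmids in E. coli and sequence the inserts.
3. Linearize both constructs and the empty vector, and transform each into competent reporter cells.
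4. Select transformants, screen for loss of amylase activity on starch plates, and confirm double-crossover integration by PCR.
5. Grow the strains across a broad IPTG range, from zero to 1 mM, in a glucose medium where CcpN normally represses gapB. Harvest them at the same mid-exponential density.
6. Immunoblot with your antiserum and normalize to total protein. Include the parent with intact ccpN to show the native level, and use your purified proteins to confirm that the antiserum detects both forms equally.
7. Pick a dose for each allele that gives matching abundance, preferably near native. Otherwise an unstable mutant could look like a poor repressor.
8. Measure β-galactosidase in independent cultures at those doses. Run the empty-vector integrant at each dose to define unrepressed activity and reveal any effect of IPTG itself.

If the mutant represses less at equal abundance, the result supports what you saw in the gel shifts.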